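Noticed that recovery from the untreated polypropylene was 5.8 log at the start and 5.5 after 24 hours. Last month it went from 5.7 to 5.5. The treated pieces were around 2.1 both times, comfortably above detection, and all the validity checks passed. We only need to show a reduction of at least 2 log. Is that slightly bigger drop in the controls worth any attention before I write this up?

No, go ahead and write it up. Control losses of 0.3 and 0.2 log over 24 hours are both small, and the 0.1 log between them is well within normal assay variation.

Calculate the reduction against the 24-hour untreated control, so that natural die-off isn't credited to the treatment. That gives 5.5 minus 2.1, or about 3.4 log in both runs, which clears your requirement by 1.4 log. As the treated counts were above detection, you can report that as a measured value.

You could write: "Treated pieces showed a 3.4 log reduction relative to untreated polypropylene at 24 hours, exceeding the 2 log requirement. Controls declined by 0.3 log, and all validity criteria were met."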